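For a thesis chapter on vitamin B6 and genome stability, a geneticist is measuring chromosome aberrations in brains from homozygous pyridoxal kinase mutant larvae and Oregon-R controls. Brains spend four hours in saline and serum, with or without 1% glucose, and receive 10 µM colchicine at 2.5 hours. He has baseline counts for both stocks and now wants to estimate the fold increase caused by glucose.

Add 1.7 mM tyrosine (0.31 mg/mL) to all four groups for the entire incubation, dissolving it in warm saline and cooling before adding serum.

The reason follows from the score, which is 100 × aberrations / metaphases for each brain. Colchicine supplies the denominator by dismantling spindles. When the mutation and glucose occur together, around four in ten mitotic cells hold on to their spindles, and some continue into anaphase. The most important group thus has the poorest arrest despite identical treatment.

Any additive that helps supply metaphases must leave the damage per cell intact. Pyridoxal phosphate at 1 mM fails this requirement because it suppresses breakage while improving arrest, so it belongs only in a rescue control. Stronger or longer colchicine treatment is untested. Tyrosine removes about half the resistance with no detectable shift in breakage, so its benefit is better arrest, and existing counts still stand.

Support is limited to one allele. Stain parallel brains for tubulin, expecting some surviving spindles, and check breakage against glucose-treated mutants given no tyrosine.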